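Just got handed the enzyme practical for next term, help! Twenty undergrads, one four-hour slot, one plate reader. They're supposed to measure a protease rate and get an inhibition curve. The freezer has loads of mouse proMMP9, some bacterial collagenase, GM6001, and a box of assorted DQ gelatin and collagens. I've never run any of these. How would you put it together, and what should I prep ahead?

Use mouse MMP9, DQ gelatin and GM6001. The collagens digest too slowly for a class, and even type IV, the textbook MMP9 substrate, may read blank with the mouse enzyme at around 1 nM. Bacterial collagenase is best kept as a positive control because GM6001 inhibits it much less potently.

Order APMA now and do the activation yourself, as it is a toxic mercurial. Try 1 mM for two hours at 37 °C, checking the datasheet. Use 50 mM Tris pH 7.5, 150 mM NaCl, 10 mM CaCl2 and 0.05% Brij-35. Titrate 0.2 to 10 nM enzyme against 10 µg/mL gelatin, choose the lowest giving a clear 20-minute slope, and freeze aliquots at −80 °C. Rehearse with a thawed one.

Give each pair two rows of a black plate for duplicates of ten threefold GM6001 dilutions from 300 nM final, an uninhibited control and a no-enzyme blank, all with equal DMSO. They mix 25 µL inhibitor with 25 µL enzyme and wait 15 minutes. Add 50 µL substrate by multichannel only at the reader, then read every minute at 485/525 nm.

Ten pairs fit on three plates. Allow 90 minutes for briefing and pipetting, 90 for staggered reads and an hour for fitting slopes and IC50s. Save your rehearsal data for anyone whose wells fail. If the MMP9 won't activate, collagenase with 1,10-phenanthroline (up to a few millimolar) is a dependable substitute.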